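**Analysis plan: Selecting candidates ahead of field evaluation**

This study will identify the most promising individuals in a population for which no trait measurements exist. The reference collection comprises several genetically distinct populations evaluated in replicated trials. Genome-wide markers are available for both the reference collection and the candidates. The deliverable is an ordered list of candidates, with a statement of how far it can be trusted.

**Rationale.** Such datasets develop when a program acquires and genotypes new material faster than it can run trials. Predictions must therefore cross a population boundary, where the fixed structure corrections used in association mapping can impair even within-population ranking. Population factors usually lower accuracy, possibly by absorbing contrasts that inform allele effects. Principal components (PCs) cause occasional severe losses, possibly because their unshrunk slopes are extended beyond the training range.

**Phenotypes.** We will adjust for design effects and environmental differences between trials, leaving genetic differences among populations intact.

**Primary model.** We will use genomic BLUP, y = μ + u + e, with Var(u) = Gσ². Here y is the adjusted phenotype, u the genetic value, e the residual, and G the genomic relationship matrix spanning reference individuals and candidates. Only the intercept μ will be fixed. Predicted u will determine rank.

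**Model comparison.** Each reference population will be excluded in full, in turn. Accuracy will be the correlation between predictions and phenotypes inside the excluded population. For models adding a population factor or PCs, we will report the mean change and the largest loss. Only consistent improvement will displace the primary model. Random cross-validation will not decide this choice, because models can tie when a population is represented in training and diverge when it is absent. Since evidence across laboratories is mixed, this comparison also tests our default.

**Connectedness.** We will examine G after deducting the leading PCs' contribution, and flag the list as especially uncertain if candidates retain few ties to the reference collection.

**Optional extension.** To accommodate population-dependent marker effects, we may multiply the marker cross-product XX′ elementwise by a Matérn correlation function of distances between leading PC coordinates. Restricted maximum likelihood, with multiple starts, will estimate scale and shape. Adoption will require strongly improved fit, assessed by BIC, and support from the exclusion tests. This criterion is not independently validated.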